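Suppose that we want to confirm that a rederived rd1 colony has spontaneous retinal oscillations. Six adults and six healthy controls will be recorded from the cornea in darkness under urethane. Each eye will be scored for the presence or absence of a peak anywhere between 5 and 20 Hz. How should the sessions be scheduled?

Every subject receives an agent that can act on the process recorded, and such agents can displace a baseline. Unlabelled metal added to follow isotope export from bacteria can, in excess, slow the loss of label.

Urethane likewise moves the rd1 peak, to 7–8 Hz from the 10–15 Hz seen under ketamine/xylazine, and narrows it from about 5 Hz to 1 Hz. To mislead us, however, that change must affect the score. Here only presence counts, and the slower peak remains prominent and inside the search band.

Keep urethane. Record one rd1 mouse and one control per session, alternating their order. Average the spectra of five-second epochs, and count a peak as present if it stands above background and does not track breathing or heartbeat.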